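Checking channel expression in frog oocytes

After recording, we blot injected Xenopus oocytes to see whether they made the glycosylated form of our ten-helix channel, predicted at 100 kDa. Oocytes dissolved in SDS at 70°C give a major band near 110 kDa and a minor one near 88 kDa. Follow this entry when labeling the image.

1. Extract membranes from sibling oocytes in 1% dodecyl maltoside overnight at 4°C. Hot SDS, even at 65°C, can turn most of a channel into an aggregate that mimics a glycoform about a quarter above the monomer.
2. Clear the extract and denature overnight in reducing SDS buffer at room temperature, since heating could undo the precaution.
3. Blot beside heated lysate before labeling anything. A band that harsh handling builds at a lower band's expense is probably aggregated.
4. Keep 88 kDa as a candidate glycosylated monomer, because unusual SDS binding can place it below prediction.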